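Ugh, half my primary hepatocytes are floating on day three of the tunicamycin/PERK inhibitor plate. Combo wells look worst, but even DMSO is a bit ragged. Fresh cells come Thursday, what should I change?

I'd shorten the treatment to 24 hours and lower the tunicamycin. Ragged DMSO wells suggest the culture is declining, and the extra death in the combination is probably real, since PERK protects against ER stress.

1. Fix attachment first. Aim for over 85% viability, with a Percoll cleanup if needed, and seed a confluent monolayer on collagen I. Wash off unattached cells after three to four hours (four to six for human), then feed daily with maintenance medium containing insulin and 100 nM dexamethasone.

2. Reduce the stress. Dose the morning after plating, trying 0.1, 0.3 and 1 µg/mL tunicamycin with the lowest inhibitor dose that blocks the PERK shift. Collect lysates at six to eight hours and measure viability at 24.

3. Check the solvent. Match DMSO across wells, ideally at 0.1% or less, since two stocks can double it in the combination.

Include medium-only and inhibitor-only wells, and photograph them daily. Ragged medium-only wells implicate the cells or plating, damage that appears with DMSO points to solvent, and death with inhibitor alone means lowering its dose.

If you need three days, or controls still lift, overlay with 0.25 mg/mL Matrigel in cold medium after attachment. Coat the plates on Wednesday, and spread the cells by sliding the plate in a cross, because swirling piles them in the middle.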